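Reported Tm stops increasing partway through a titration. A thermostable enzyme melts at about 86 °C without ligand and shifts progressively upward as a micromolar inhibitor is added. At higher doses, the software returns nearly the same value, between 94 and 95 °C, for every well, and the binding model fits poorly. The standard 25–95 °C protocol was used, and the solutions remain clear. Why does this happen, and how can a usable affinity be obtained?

The melting transition has almost certainly moved beyond the end of the scan. With data stopping at 95 °C, the software sees only the start of unfolding and reports a Tm near the last temperature recorded. Binding saturation would not explain the plateau, because Tm normally keeps rising with free ligand. A solubility limit is much less likely with clear solutions and a plateau exactly at the scan limit.

To confirm this, inspect the raw curves at high doses. They should still be rising, or not yet have risen, at 95 °C, with no complete derivative peak. Exclude those wells and refit. Five or six doses with complete transitions and clear shifts may already give a usable estimate, provided the model accounts for protein concentration and uses a realistic unfolding enthalpy.

For the next run, I would lower the starting Tm to about 70 to 75 °C. Try 0.5 to 2 M guanidinium chloride and choose the lowest concentration that gives enough room and a single clean transition. Avoid urea, which decomposes on heating. If the dye signal suffers, use intrinsic fluorescence. Lowering the pH also works, but is a poor choice if binding depends on protonation. Then run about 12 twofold inhibitor dilutions plus ligand-free controls at constant DMSO. Denaturant can alter affinity, so repeat at a second concentration to see how much it matters.

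If the buffer must stay unchanged, use DSC, whose pressurized cell typically reaches about 130 °C and also supplies the unfolding enthalpy. Extending the present scan to 99 °C, if the instrument allows it, will probably recover only a few more doses.

If what you need is the affinity at 25 or 37 °C, ITC or an inhibition assay is better, since extrapolating from around 90 °C adds considerable uncertainty. For a low micromolar inhibitor, start ITC with about 50 µM enzyme in the cell and 500 to 750 µM inhibitor in the syringe.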